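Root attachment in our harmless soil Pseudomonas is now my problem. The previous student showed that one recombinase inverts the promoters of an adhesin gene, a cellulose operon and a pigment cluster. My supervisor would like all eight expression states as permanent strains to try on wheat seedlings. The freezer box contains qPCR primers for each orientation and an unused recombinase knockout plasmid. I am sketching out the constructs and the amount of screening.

The knockout alone will only preserve what the population already favors. If two promoters were each ON a tenth of the time and the third half the time, independence would put triple ON at 0.5%. By n = ln(0.05)/ln(1 − p), I would need about 600 unrelated knockouts to be 95% sure of seeing it.

So I need a second construct, with the recombinase expressed from a replicating vector that this isolate can lose. One markerless knockout receives it and stays on antibiotic while the promoters reshuffle. Enzyme supplied this way can wipe out the native skew, although I am borrowing that from a single Bacteroides system. My qPCR will tell me whether all three switches have become well mixed, or whether I need more time or different expression.

After that, I drop selection in parallel cultures and genotype drug-sensitive colonies, recalculating n from the new frequencies. I want several isolates per state, each PCR-negative for the recombinase and stable through subculture. Continued flipping would suggest another enzyme. If the vector won't leave, I fall back on allelic exchange.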